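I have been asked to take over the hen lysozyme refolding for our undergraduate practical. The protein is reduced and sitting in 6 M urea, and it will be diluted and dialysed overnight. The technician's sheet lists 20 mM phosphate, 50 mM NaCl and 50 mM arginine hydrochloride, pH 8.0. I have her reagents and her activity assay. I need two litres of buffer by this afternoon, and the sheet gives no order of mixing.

Does the order matter here? It would with arginine free base, which lifts dilute phosphate to about pH 10–10.5. That alkalinity can help prevent aggregation, so I would compare untitrated and titrated portions before correcting it. But her sheet specifies the hydrochloride, which causes no such rise, so adjusting the pH takes no benefit away. I will dissolve everything in about 1.8 litres, bring it to the dialysis temperature, adjust to pH 8.0 and make it up to two litres. Then I can dialyse and assay as she did.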